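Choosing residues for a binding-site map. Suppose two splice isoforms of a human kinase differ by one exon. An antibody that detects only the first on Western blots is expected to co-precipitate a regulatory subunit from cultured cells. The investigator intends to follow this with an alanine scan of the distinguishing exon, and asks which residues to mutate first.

The choice of exon rests on the subunit belonging with the first isoform, so establish that before designing mutants. An antibody can be selective on a blot and still capture the sister isoform and partners from lysate, even with its intended target absent. This is known for one PKM2 antibody in CHAPS extracts of HeLa cells and warrants a check with other reagents. Control IgG misses it, because the capture comes from the test antibody itself.

Prepare wild-type cells and cells lacking only the first isoform. Precipitate equal amounts of each lysate with the antibody and with IgG, side by side. Blot all inputs and eluates for both isoforms and the subunit, including the second isoform even when its input band is invisible.

Subunit that persists above IgG in the knockout leaves the assignment open, without excluding the first isoform. Another antibody, validated by knockout IP, is then the first thing to try. Commit to the scan only once the subunit is lost from the knockout pulldown while still present in that lysate.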